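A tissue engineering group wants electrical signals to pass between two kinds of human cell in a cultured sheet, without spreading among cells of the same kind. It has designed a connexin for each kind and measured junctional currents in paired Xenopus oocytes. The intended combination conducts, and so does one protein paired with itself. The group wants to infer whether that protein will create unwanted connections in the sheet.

Measure self-coupling in human cells, and base any redesign on that result. The reason follows from how the current arises.

Junctional current is approximately I = N × P × γ × V, where N counts docked channels, P is their open probability, γ is single-channel conductance and V is the voltage across the junction. An oocyte current above background establishes that N × P exceeds zero in oocytes. Trafficking, docking and opening can depend on the host, so that product need not be appreciable in human cells. Evidence for such a mismatch is sparse, and its cause is unknown, so no conversion factor exists.

Measured current also includes native channels. Therefore, use human cells lacking Cx43 and Cx45, verify membrane localization, and patch about ten pairs per condition. For each self-pairing and the intended pairing, estimate added conductance as (I − I₀) / V, where I₀ is the current in untransfected pairs.

Proceed if the partners couple and both self-pairings remain at background, with upper confidence limits below the sheet's tolerable leak. Redesign if self-coupling persists. Finally, repeat the single-variant controls in the sheet itself.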